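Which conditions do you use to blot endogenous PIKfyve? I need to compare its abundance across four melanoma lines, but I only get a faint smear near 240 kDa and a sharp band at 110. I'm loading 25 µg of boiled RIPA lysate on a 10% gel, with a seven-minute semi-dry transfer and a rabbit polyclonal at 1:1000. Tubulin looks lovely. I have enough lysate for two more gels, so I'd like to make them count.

I'd use a low-percentage gel and an overnight wet transfer. PIKfyve is about 240 kDa and scarce, so it barely enters a 10% gel, and little will leave in seven minutes. Good tubulin tells you nothing about transfer at that size. Boiling may add to the smear, and the antibody is the next suspect.

1. Use a 3 to 8% Tris-acetate gel or a 6% Tris-glycine gel, running until the 250 kDa marker is well in.
2. Load 40 to 50 µg if you can spare it. Heat any unboiled lysate at 70°C for ten minutes in sample buffer with fresh reducing agent. Just warm samples that are already boiled.
3. Transfer to 0.45 µm PVDF at 30 V for about 16 hours at 4°C, in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS.
4. Stain the membrane for total protein and use that for normalisation, since tubulin can differ between lines and may run off. Coomassie stain the gel to see what stayed behind.
5. Block in 5% milk unless the datasheet says otherwise, incubate with primary at 1:500 overnight at 4°C, and use a high-sensitivity ECL substrate.

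Before spending either gel, rehearse on fresh lysate from any spare human cells, with protease inhibitors, ideally with and without 72 hours of PIKfyve siRNA. The real band should fade on knockdown. The 110 kDa band is probably a cross-reaction, though it could be a fragment if it fades too. Leave it out of your quantification either way.

If large proteins transfer well but no specific band appears, change to a knockout-validated antibody. Lysate from cells overexpressing PIKfyve makes a useful positive control. If fresh lysate gives a crisp band and your stored samples still smear, they have probably aggregated or degraded and need remaking.

Once it works, run all four lines together and keep the last gel in reserve. A firm comparison will eventually need three independent harvests.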